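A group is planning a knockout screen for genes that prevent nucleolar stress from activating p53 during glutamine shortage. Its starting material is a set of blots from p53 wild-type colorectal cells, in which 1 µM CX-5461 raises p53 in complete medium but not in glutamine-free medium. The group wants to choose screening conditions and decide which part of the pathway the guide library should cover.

The choice follows from how a p53 signal arises. The drug reduces rRNA supply, uL5 and uL18 go unassembled, and these proteins inhibit MDM2. Schematically,

p53 response ≈ D × G,

where G is downstream responsiveness and D is fractional depletion:

D = 1 − (pre-rRNA with drug ÷ pre-rRNA with vehicle in the same medium).

The screen assumes that G is near zero. Yet D near zero gives the same blot, and without glutamine, 1 µM can leave pre-rRNA unchanged while uL5 and uL18 synthesis continues. The library could thus target a block that does not exist.

Determine D first. After 16 hours with or without 4 mM glutamine, apply vehicle, 1, 3 and 10 µM for eight hours. Measure p53 and run RT-qPCR against the 5′ external transcribed spacer.

About 10 µM can restore both responses, although the evidence is narrow and each line needs titrating. If both return, and uL5/uL18 knockdown removes the p53 rise, redirect the screen towards drug resistance. Substantial D with flat p53 is what would justify a downstream library.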